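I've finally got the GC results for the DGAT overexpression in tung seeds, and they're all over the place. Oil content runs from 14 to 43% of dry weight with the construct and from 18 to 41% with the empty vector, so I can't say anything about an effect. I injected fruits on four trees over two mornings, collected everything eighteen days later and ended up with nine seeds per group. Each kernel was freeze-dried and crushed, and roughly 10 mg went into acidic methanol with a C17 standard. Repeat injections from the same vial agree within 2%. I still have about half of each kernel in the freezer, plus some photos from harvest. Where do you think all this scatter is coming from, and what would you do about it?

Most likely the seeds differed in maturity or stopped filling after injection, since both groups scatter alike. Your repeat injections only clear the GC.

1. Plot oil against kernel dry weight, marking tree and morning, and check the photos. Light or shrunken kernels with low oil would support this.
2. Grind the remaining halves finely and assay triplicates from a few high and low seeds. Disagreement implicates subsampling or incomplete methylation, so add toluene and a triheptadecanoin standard, and reassay everything.
3. If triplicates agree, repeat with flowers tagged at pollination, pairing treatments within trees and confirming expression. Count fruits as replicates and report oil per kernel too.

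Check the eleostearate peaks as well, because hot acid degrades them. Sodium methoxide at room temperature is safer for tung, and I'd use it for the reassay.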